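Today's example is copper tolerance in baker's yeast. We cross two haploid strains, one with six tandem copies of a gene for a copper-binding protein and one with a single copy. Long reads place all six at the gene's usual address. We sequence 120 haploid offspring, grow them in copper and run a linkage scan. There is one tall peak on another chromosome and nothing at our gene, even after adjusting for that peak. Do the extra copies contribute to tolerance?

We cannot say yet. The scan asks which parent supplied the region, but an array can shrink or grow within one cross while its flanking markers stay the same. Offspring labeled "six copies" may carry two, which dilutes a real effect.

So count copies in every phenotyped offspring, dividing mean deduplicated depth over the repeat unit by depth over single-copy flanks. Then regress tolerance on that count separately for each allele at the tall peak, because dosage may matter in only one background. Those two slopes and their confidence intervals address our question.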